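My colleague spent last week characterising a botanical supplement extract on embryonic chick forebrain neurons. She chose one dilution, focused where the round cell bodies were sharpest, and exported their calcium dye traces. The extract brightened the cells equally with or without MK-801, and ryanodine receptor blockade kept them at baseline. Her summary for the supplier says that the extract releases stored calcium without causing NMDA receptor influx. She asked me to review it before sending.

The claim about influx should wait. Her recordings favour the compartment richest in stores and omit the dendrites, where NMDA receptors gather. An extract causing both release and sizeable influx could look identical.

I would repeat the blocker comparisons across several dilutions, refocusing to include processes. She should measure background-corrected change over baseline in neurites, cell bodies and the full cellular field, confirming that each responds to NMDA.

The essential addition is a tracer measurement. Cultures should receive extract and ⁴⁵Ca for ten minutes, followed by an ice-cold calcium-free wash containing 2 mM EGTA, lysis and counting. Blockers change resting uptake, so the fraction blocked is 1 − (extract with blocker − blocker alone)/(extract − vehicle). Evoked uptake sensitive to MK-801 would overturn her claim, although it would not prove direct receptor activation.

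The evidence placing such hidden entry in neurites is indirect and may not extend to chick cells, so she needs both assays. Today she can report a store-dependent somatic response, leaving NMDA receptor involvement elsewhere open.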